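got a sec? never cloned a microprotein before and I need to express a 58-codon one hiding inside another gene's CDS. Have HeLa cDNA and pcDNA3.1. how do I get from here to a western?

Amplify just the small ORF, add a C-terminal tag, and clone it into pcDNA3.1. Many small ORFs express well this way, without the host gene's upstream sequence. Allow about two weeks.

Give the forward primer a few spare bases, a restriction site, a Kozak sequence and about 20 bases starting at your ATG. The reverse primer should replace the native stop with a short glycine-serine linker, HA or FLAG, a stop and a second site. Plain pcDNA3.1 has no tag. BamHI and XhoI work for the (+) version if neither cuts your insert. If HeLa doesn't express the host transcript, order a synthetic fragment, which is cheap at this size.

Use a proofreading polymerase, check the roughly 240 bp product on 2% agarose, then digest, ligate, transform and sequence two or three clones. Make a start codon mutant too, to show that the band depends on your ATG.

Transfect 293T cells, or HeLa if that context matters, with about 2 micrograms per well of a six-well plate. Include empty vector and a known tagged control. After 24 to 48 hours, lyse directly in SDS sample buffer and sonicate, so you don't discard an insoluble protein.

Expect about 8 kDa, which is easily lost on a standard western. Run a 16% tricine gel with a low-range ladder and keep the dye front on the gel. Transfer onto 0.2 micron PVDF in 20% methanol for about 30 minutes at 100 V, then probe with your tag antibody, typically at 1:1,000.

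If it's blank, stain transfected cells for the tag. Good staining points to a blotting loss. With no staining, try 10 micromolar MG132 for four to six hours, then a GFP fusion to stabilize it. If MG132 doesn't help, also try restoring the native sequence from the transcript's 5' end, since ribosomes can sometimes scan past a start cloned with only its Kozak. That sequence may help even with the host's start codon present, but for yield, try a version with the upstream ATGs mutated.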